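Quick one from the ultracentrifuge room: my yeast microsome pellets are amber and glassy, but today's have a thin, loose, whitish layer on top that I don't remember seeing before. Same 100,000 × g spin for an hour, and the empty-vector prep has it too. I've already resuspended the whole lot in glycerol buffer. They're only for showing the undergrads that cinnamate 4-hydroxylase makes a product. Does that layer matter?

No, not for this demonstration. The amber, glassy pellet is what you want, and the whitish layer is most likely loosely packed light membranes or lipid, which varies with the culture and how hard the cells were broken. Since the empty-vector prep has it too, your comparison is still fair.

Homogenize until smooth, keep the preps on ice, and freeze single-use aliquots at −80 °C. Cinnamate 4-hydroxylase is usually very active in yeast, so a little extra material shouldn't hide the product.

If you want a rehearsal, give an aliquot of each prep about 0.1 mM cinnamate and 0.5 mM fresh NADPH for 20 minutes at 30 °C, and check that p-coumarate appears only with the enzyme.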